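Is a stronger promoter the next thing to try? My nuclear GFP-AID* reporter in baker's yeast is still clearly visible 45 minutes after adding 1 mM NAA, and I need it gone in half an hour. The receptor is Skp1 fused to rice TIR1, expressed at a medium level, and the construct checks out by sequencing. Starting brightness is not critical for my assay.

Try removing Skp1 first, keeping the same promoter. Despite its success in fission yeast and the appeal of easier ligase assembly, the fusion can slow degradation in S. cerevisiae. Nuclear clearance may take two hours with it and nearer 20 minutes with unfused TIR1. In exchange, expect a starting signal roughly 30% lower, which your assay can tolerate. A stronger promoter would encourage more loss without auxin. The evidence is limited, so run both receptors side by side with a receptor-free control, reading fluorescence before NAA and every few minutes afterwards.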